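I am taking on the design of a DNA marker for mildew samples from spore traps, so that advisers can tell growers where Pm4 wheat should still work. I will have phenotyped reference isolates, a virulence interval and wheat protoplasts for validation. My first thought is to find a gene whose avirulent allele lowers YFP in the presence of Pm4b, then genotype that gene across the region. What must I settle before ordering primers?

I need the gene whose variation predicts virulence, and a killing assay would give me the wrong one. AvrPm4 kills Pm4b protoplasts, but it is largely conserved and its genotype does not track virulence. The mapped determinant is the suppressor SvrPm4, which causes no death with the receptor alone. My validation therefore has to detect rescue.

First, I will check AvrPm4's location, sequence and expression in a few reference isolates from each class. Should its variation unexpectedly follow our phenotypes, I will start pairwise. If it is outside the interval, intact and expressed throughout, suppression wells go on plate one.

Second, I will confirm YFP loss with Pm4b plus AvrPm4 in wheat. Nicotiana benthamiana is no shortcut, since this pair does not kill its leaves. I would prefer a stable Pm4b overexpression line. Otherwise I will transfect 0.5 pmol of each of the two isoform plasmids with 3 pmol each of effector and reporter, including a receptor-only well because transient Pm4b-V2 is partly autoactive.

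Third, and most important, each candidate's virulent and avirulent alleles will be tested with receptor plus AvrPm4, alongside receptor alone. GUS plasmid will keep total DNA constant. I want less death with the virulent allele than with receptor and trigger only. SvrPm4 from GBR_JIW2 does this in the stable background, and SvrPm4 from CHE_96224 does not, so they make sensible controls.

Fourth, I will design primers that distinguish the alleles and compare the calls with our infection scores. Carriers of the GBR_JIW2 allele are virulent on Pm4a and Pm4b, and carriers of the CHE_96224 allele are avirulent. That connection to disease comes from association and linkage. Direct suppression remains unproven against Pm4a or for further variants, so an unfamiliar allele gets no automatic call.

I will build the marker on SvrPm4 and send samples with unfamiliar variants for phenotyping.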